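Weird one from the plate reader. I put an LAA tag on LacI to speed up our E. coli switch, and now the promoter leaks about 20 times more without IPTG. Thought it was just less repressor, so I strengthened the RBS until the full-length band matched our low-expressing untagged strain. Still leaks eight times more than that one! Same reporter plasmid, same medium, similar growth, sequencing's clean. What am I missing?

The tag is probably making LacI a worse repressor as well as a scarcer one. If ClpXP degrades LacI while it's on the operator, that acts as an extra off-rate, raising the apparent Kd by a factor of 1 + kdeg/koff. LacI lets go slowly, so fast turnover can mean lower occupancy at the same protein level. It may not explain all eightfold, so check these too.

- The tag may disrupt assembly. LacI tetramerizes through its extreme C terminus, right where LAA sits. Dimers still bind an operator but can't loop DNA, which makes this a strong suspect if your promoter has two or more operators.

- Turnover may leave you with less working repressor than the band suggests. Some full-length protein will be unassembled or aggregated, and partial degradation products could spoil the oligomers they join. Blot soluble and pellet fractions, and look for smaller bands with a polyclonal antibody.

- A minority of cells may have very little LacI and produce most of the leak, which both blots and plate readers average away. Flow cytometry or microscopy will show a bright tail instead of a uniform shift. A slower tag or chromosomal expression should help.

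- If your reporter is also ssrA tagged, all that extra LacI could be competing for ClpXP and stabilizing it. Compare the strains in saturating IPTG, where this should raise the signal too.

To separate turnover from assembly, make a version with the final two alanines changed to aspartates, which largely prevents degradation, and compare at matched protein levels. If it represses normally, blame turnover and try a slower tag such as AAV or ASV. If it still leaks, the extension itself is responsible, so try a flexible linker before the tag.

I'd look at single cells today, then build the aspartate control and the AAV version together. Measure switching time alongside leak, since you may need to trade a little speed.

If no tag gives you both, return to untagged LacI and destabilize the reporter. IPTG inactivates LacI directly, so degrading it does little for IPTG response time, and mainly helps when switching depends on clearing LacI after its synthesis stops.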